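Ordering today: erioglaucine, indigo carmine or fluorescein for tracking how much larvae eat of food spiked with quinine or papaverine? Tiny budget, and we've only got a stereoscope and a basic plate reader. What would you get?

Get erioglaucine, also sold as Brilliant Blue FCF or FD&C Blue No. 1. It's cheap, stable, easy to see through the larval body wall and readable at about 630 nm. The smallest bottle will be plenty.

Start with 0.5% w/v in the food and let matched, still-feeding third instars eat for 15 to 30 minutes, before much is excreted. Rinse well, check them under the stereoscope, then homogenize groups of ten in 200 µL of water. Spin for ten minutes at top speed and read 100 µL, avoiding the fat layer. Use five or six groups per condition, a standard curve and a blank from larvae fed undyed food. If the signal is weak, pool more larvae.

Quinine and papaverine can pair with anionic dyes, so first hold each mix without agar for as long as you'd store the food, spin it, and compare its absorbance with dye alone. Lost dye would look like reduced feeding. Make the food fresh, and keep it mildly acidic, controls included, so papaverine stays dissolved.

I'd skip indigo carmine because it fades in solution, and papaverine in the food can make it harder still to see. Fluorescein is worthwhile only for tiny intakes and if your reader measures fluorescence, and it needs buffered extracts. If money is very tight, grocery food coloring with Blue 1 as its only dye will do for a pilot.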